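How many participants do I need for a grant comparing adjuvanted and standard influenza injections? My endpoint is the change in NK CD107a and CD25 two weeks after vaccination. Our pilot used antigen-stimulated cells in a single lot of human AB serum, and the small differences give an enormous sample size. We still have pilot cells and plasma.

Replace those effect estimates first. Existing IgG in AB serum supports both markers before vaccination, leaving little change. CD25 tracks IgG and type I interferon, with no evident IL-2 contribution.

Power the antibody endpoint on CD107a differences between paired plasmas applied to the same baseline cells, separately for each vaccine. Intramuscular vaccines can increase it, but reports are mixed, so confirm the direction using your leftovers.

Power the cellular endpoint on IFN-γ gains in untreated and protein G-depleted aliquots of your lot. Stratify by cytomegalovirus serology, allowing for little gain among positives.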